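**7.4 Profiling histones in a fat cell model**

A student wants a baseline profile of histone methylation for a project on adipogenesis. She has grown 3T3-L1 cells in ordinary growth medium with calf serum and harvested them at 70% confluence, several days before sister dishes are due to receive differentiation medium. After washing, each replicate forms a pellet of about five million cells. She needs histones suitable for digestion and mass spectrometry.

How clean an acid extract will be depends on how much other protein accompanies the chromatin. A mature white adipocyte is more than 95% fat, with only a thin rim of cytoplasm. Isolating its nuclei offers little cleanup and can sacrifice half or more of the histone. Such cells are best homogenized whole in 0.33 M sulfuric acid, with the oil removed afterwards.

The student's cells, however, have not differentiated. They resemble fibroblasts, with ample cytoplasmic protein and no large lipid droplet, and their nuclei sediment readily. She should therefore follow the conventional route, keeping everything cold.

1. Suspend each pellet in 1 mL of 10 mM Tris-HCl at pH 8.0, 1 mM KCl, 1.5 mM MgCl₂ and 1 mM DTT. Include protease, phosphatase and deacetylase inhibitors.
2. Rotate for 30 minutes to swell and break the cells. Check for free nuclei under a microscope, and Dounce gently if many cells remain intact.
3. Collect the nuclei at 10,000 × g for 10 minutes and discard the cytoplasmic supernatant.
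4. Disperse them thoroughly in 400 µL of 0.2 M sulfuric acid and rotate for 2 hours.
5. Clear the extract at 16,000 × g for 10 minutes and keep the liquid.
6. Add trichloroacetic acid to 25%, leave on ice for at least 30 minutes and repeat the spin.
7. Rinse the precipitate twice with cold acetone, let it dry in air and dissolve it in water.

Before digestion, she should measure the protein and look for strong core histone bands between roughly 11 and 17 kDa on a stained gel. The choice of preparation would need revisiting if her project moved on to buoyant, lipid-filled cells.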